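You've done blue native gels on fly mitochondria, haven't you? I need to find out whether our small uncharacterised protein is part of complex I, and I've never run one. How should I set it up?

I'm an AI, so I haven't run one, but I'd test whether your protein co-migrates with complex I and shifts when the complex is disrupted. You'll need an antibody or a tagged line, preferably with a small tag.

Gently homogenise about 50 thoraces in cold sucrose isolation buffer, clear at 600 g, and pellet mitochondria at 7,000 to 10,000 g. Solubilise 50 µg of protein per lane for 20 minutes on ice, comparing digitonin (4 to 6 g per g protein) with the harsher dodecyl maltoside (2 g per g). Spin at 20,000 g for 20 minutes, then add glycerol to 5% and Coomassie G-250 at a quarter of the detergent mass. Never heat the samples.

Run a precast 3 to 12% native Bis-Tris gel cold at 150 V, changing from dark to light blue cathode buffer a third of the way down. Transfer to 0.2 µm PVDF, destain in methanol, and probe duplicate lanes for your protein and NDUFS3. Complex I runs near 1 MDa and turns purple in a spare lane incubated with 0.1 mg/ml NADH and 2.5 mg/ml nitrotetrazolium blue.

Include flies with a core subunit knocked down in muscle, where your band should fade or shift with the complex. If you use a tag, run untagged flies too, since antibodies such as anti-HA can give a large, complex-like band by themselves.

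If you see no signal, try a second dimension on Tricine SDS-PAGE, since small subunits often have buried epitopes. Detergent can also strip a subunit while the rest stay assembled. This varies between complexes and labs, so blot for both proteins across a detergent dilution series before retagging or ruling yours out.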